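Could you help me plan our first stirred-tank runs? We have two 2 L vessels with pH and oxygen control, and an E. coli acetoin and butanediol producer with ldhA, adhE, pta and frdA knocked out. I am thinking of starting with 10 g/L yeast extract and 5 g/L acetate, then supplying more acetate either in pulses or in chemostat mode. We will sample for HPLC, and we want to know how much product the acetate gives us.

Drop the yeast extract before you think about feeding. Your strain gets nearly all its diols from that ingredient, so even a properly blanked run would show little gain from the starting acetate.

1. Fill one vessel with defined medium containing 5 g/L acetate and 0.88 g/L aspartate.
2. Include these vitamins, in mg/L, since leaving them out reportedly costs half the reactor yield: biotin 0.075, folic acid 0.05, riboflavin 0.53, pyridoxine hydrochloride 1.75, thiamine hydrochloride 4.5, calcium pantothenate 6.8 and nicotinic acid 7.5.
3. Aerate, hold pH 7, and restore acetate to 4 g/L as it is used. Add no further aspartate, which would not improve yield on total substrate.
4. Run the second vessel identically without any acetate, because some background persists.
5. Subtract its acetoin plus butanediol from the first vessel's, in grams, and divide by grams of acetate consumed.

Expect a titer around 1 g/L, shifting towards acetoin. A substrate-limited chemostat loses most production even with aspartate in the feed, so go with pulses.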